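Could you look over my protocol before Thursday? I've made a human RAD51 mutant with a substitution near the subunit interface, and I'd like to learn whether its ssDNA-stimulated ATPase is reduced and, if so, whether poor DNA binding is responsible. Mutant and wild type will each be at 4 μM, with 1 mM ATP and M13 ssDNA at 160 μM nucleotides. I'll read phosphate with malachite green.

Cut the DNA to 12 μM nucleotides for your main comparison, giving three per subunit. Adding more eventually lowers wild-type activity, so 160 μM could erase a gap approaching twofold.

For the binding question, run both proteins at 0, 4, 8, 12, 16, 24, 40 and 120 μM nucleotides and overlay the curves. If the mutant tops out at the same concentration but stays slower despite extra DNA, poor binding probably isn't responsible. If it tops out later, verify its concentration and follow up with a direct binding measurement.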